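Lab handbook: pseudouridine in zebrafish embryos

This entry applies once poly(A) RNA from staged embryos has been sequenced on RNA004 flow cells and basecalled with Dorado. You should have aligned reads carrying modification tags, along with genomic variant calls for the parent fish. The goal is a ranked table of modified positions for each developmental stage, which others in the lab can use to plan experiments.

Rank sites by background-corrected Dorado occupancy, and never require U-to-C mismatch. That RNA002 signature largely disappears on RNA004, so even a 10% cutoff can discard fully modified positions.

1. Remove genomic variants, then require 20 valid reads, meaning reads that match the reference and are classified as modified or canonical. Leave C calls out, since they may be alleles or misalignments.
2. Process unmodified in vitro transcripts with identical model and thresholds. Record the false-positive rate for each site's centred reference 9-mer, because the pore model spans nine bases. Without this control, calls are provisional.
3. Compute modified reads ÷ valid reads, subtract that rate, and keep values of at least 20%. Signal explained by background is probably artefactual.
4. Flag thin coverage, low-complexity sequence and other putative modifications within five bases, as each makes calls less dependable.
5. Assign high confidence only with independent evidence, such as stage-matched chemical mapping, because replicates share systematic errors.

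Experience differs between labs, so verify this behaviour on modified and unmodified oligonucleotides matching your key sites.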